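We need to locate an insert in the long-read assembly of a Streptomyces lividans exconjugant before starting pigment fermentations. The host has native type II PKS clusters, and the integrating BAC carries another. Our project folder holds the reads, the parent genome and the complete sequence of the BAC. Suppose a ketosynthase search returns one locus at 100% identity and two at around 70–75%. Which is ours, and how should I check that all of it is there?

Take the exact match. Ranking becomes unreliable when you ask which of several moderately matching Streptomyces clusters makes a compound. There, the producer can score lower on every core gene, and since results differ between labs, you would check which candidate's expression follows production. You, however, have the sequence of the very DNA you introduced. Finding it is a question of sequence identity, which the best match answers directly.

1. Align the complete BAC sequence, including the vector, to the assembly with blastn or minimap2. Expect essentially identical sequence along its length. The alignment may come in pieces because integration opens the circular BAC at a different point from the start of your file.

2. Confirm that the 100% ketosynthase hit lies inside that alignment.

3. Align the two weaker loci and their flanks to the parent genome. Finding them there identifies them as the host's own clusters.

4. Inspect both junctions between BAC and chromosome. Look for individual long reads crossing each one, and compare the position with the attachment site your vector uses.

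5. Map the reads back to the assembly and examine coverage across the insert. Compare its depth with that of the neighboring chromosome, since a marked increase can indicate extra copies collapsed during assembly.

6. List any deletions, rearrangements or base changes relative to the BAC sequence. Check each against the reads to distinguish a real change from an assembly error.

If the full BAC is accounted for and reads support both junctions, annotate that locus as your insert, record its coordinates and start the fermentations.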